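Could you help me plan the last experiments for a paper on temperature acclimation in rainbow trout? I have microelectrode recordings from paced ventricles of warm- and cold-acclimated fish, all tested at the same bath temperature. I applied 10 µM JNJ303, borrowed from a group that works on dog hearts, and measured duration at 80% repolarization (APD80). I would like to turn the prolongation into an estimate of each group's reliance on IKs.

What catches my eye is that your blocker earned its reputation in mammals. It is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human channel, yet your dose still prolongs zebrafish action potentials, probably through another target. Whether trout behave similarly needs testing, so I would proceed in this order.

First, return to your traces and calculate APD80 − APD25, the milliseconds between 25% and 80% repolarization. Removing IKs should extend this interval and reduce APD25/APD80. Include untreated hearts followed for equally long, since drift can rival small effects.

Second, expose new ventricles to 10 µM E4031 for half an hour to suppress IKr. Once duration settles, add JNJ303 without withdrawing E4031. Look for greater percentage prolongation than JNJ303 gives alone. Shape cannot separate IKs from IKr, which makes this experiment essential. Zebrafish show neither clear late lengthening nor this enhancement with JNJ303.

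Third, measure block of trout Kv7.1 in oocytes, both alone and with KCNE1.

Compare reliance on IKs only if all three agree. Otherwise, describe prolongation with an unassigned cause.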